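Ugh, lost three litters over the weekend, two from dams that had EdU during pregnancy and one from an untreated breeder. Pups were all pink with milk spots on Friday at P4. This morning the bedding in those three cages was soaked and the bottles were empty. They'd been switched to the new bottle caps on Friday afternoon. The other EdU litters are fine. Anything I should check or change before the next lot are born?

Sorry, that's a rotten Monday. The new caps almost certainly leaked, and the pups got wet and chilled. EdU is very unlikely to be involved, since an untreated litter died too and your other EdU litters are fine.

Move the three dams to dry cages with working bottles now, and have them checked for dehydration. Put the old caps back on all breeding cages, and tell the facility staff and vet today, since other cages may have the same batch.

Keep the three bottles and caps for testing. Fill them and hang them over dry paper towel in an empty cage for a few hours, alongside an old one. A few initial drips are normal, but continued dripping means a bad seal, so look for a missing gasket, mismatched thread or crack. If they hold, check whether the new spouts sit low enough to touch bedding or nesting material, which can wick a bottle dry overnight.

For the next lot, set up clean cages with tested bottles and plenty of nesting material a few days before birth. Have someone check water levels and bedding daily through the first week, including weekends, and avoid equipment changes on Fridays. If you catch a flood early, warm the pups gently and return them to the dam in a dry cage. Your EdU protocol can stay as it is.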